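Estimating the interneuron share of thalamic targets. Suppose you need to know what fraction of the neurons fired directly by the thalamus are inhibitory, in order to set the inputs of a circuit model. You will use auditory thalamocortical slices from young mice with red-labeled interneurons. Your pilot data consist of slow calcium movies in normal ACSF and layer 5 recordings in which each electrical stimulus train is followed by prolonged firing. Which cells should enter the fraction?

1. Set the pilot counts aside. Most of those cells fire only during network bursts (UP states), so the fraction would mainly describe network recruitment.
2. Do not simply weaken the stimulus. Limited evidence indicates that bursts can start below the current needed for detectable direct spikes. A 10–150 μA series, scoring each separately, checks this.
3. Find a current, typically 50–100 μA, at which four pulses at 40 Hz evoke bursts on consecutive trials in normal ACSF but not in 4 mM Ca²⁺ and 4.2 mM Mg²⁺. Replace phosphate and sulfate salts with chlorides to prevent precipitation.
4. Image in that solution once bursts vanish. Confirm that the early field potential remains, which shows that synaptic input survives.
5. Patch some responders to verify direct drive. Look for EPSP latency under 5 ms, spike latency under 10 ms and jitter under 1 ms, allowing later spikes in Martinotti-like cells. Exclude antidromic cells, which still fire in 10 μM CNQX plus 40 μM APV.
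6. Follow labeled and unlabeled direct responders on-cell through wash-in, because suppression can silence them, possibly unequally.
7. Divide labeled responders by all responders under suppression. Give the modeler this fraction as an estimate from a possibly biased subset.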